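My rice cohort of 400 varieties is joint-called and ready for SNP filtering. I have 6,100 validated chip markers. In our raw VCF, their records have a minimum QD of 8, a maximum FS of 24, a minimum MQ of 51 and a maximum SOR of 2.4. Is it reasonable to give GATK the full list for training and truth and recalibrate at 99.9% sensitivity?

Yes, use the full list. Validated markers need pruning when some look like artifacts in your own sequencing, since the model learns from them and the cutoff falls to retain them. That would show up as QD under 2, FS over 60, MQ under 40 or SOR over 3. Your worst values, measured in the callset you are filtering, clear all four limits.

Run VariantRecalibrator on the raw SNP calls with the 6,100 markers in both roles, then run ApplyVQSR at 99.9% and continue with your routine quality checks.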